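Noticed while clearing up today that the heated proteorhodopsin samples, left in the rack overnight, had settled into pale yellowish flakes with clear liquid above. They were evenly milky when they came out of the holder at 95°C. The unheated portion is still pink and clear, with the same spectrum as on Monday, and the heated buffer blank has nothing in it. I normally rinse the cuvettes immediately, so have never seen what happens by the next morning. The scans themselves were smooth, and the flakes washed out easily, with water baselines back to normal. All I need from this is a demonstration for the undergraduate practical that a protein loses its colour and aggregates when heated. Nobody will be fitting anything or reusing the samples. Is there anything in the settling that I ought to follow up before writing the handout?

No, there's nothing to follow up. The milkiness was suspended aggregate, which clumped and settled overnight. The pale yellow is expected too, because retinal loses its pink colour once the protein around it unfolds. Your unchanged unheated sample and clear heated blank are the controls you need.

In the handout, tell students to expect a change from clear pink to cloudy pale yellow, and that flakes may settle on standing. Have them compare heated and unheated samples straight away, since settling lowers a turbidity reading, and then rinse the cuvettes. A photograph of an overnight sample would make a nice addition.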